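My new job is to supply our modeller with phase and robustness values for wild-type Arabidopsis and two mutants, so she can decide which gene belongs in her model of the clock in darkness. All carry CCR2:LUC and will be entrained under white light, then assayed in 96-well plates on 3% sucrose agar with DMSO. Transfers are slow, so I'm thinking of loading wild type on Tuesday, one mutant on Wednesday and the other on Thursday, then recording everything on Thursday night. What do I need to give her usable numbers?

I should load all three genotypes on Thursday afternoon, at the same age, and record from that dusk. In this assay, one to three extra light/dark cycles in the wells make rhythms progressively more damped and less precise, and each pushes phase back by roughly an hour.

My draft schedule gives the wild type two extra cycles and the last mutant none. Even with identical clocks, that mutant would look about two hours earlier and more robust. The modeller would then adjust a gene's role to explain my transfer schedule. Older seedlings, rather than the wells themselves, could be behind the effect, so I want both age and time in the wells to match.

Here is what I need to do.

1. I'll sow all genotypes together so that they are six days old on Thursday.
2. I'll entrain them on growth plates at 22°C, in 12 h light/12 h dark under 100 μmol m^-2 s^-1 white light.
3. I'll prepare the wells beforehand and transfer all three genotypes during the second half of Thursday's light period.
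4. I'll start recording at that dusk, in darkness at 21°C.
5. I'll fit each trace by FFT-NLLS for period, phase and relative amplitude error (RAE). Higher RAE means a less reliable rhythm.
6. I'll give failed fits an RAE of 1, since leaving them out would make a weak genotype look too robust in her model. The overall mean is (sum of fitted RAEs + number of failures) / total seedlings.
7. I'll send her that mean, the fitted-only mean and the failure percentage for each genotype, along with phases and periods from the fitted seedlings.

The only obstacle is my transfer speed, so I'll book a second pair of hands for Thursday afternoon and drop the Tuesday and Wednesday sessions.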